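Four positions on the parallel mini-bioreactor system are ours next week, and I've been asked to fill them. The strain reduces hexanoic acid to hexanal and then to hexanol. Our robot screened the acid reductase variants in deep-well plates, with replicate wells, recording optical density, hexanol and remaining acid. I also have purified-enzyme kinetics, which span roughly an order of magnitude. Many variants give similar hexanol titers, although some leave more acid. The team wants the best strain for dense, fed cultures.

I should run wild type, the best plate producer, the slowest variant that holds its plate titer, and one that fills the biggest activity gap left between them.

To qualify, a variant needs only normal growth and hexanol roughly level with wild type, allowing for well-to-well scatter. Remaining acid won't count against it. I'll place the qualifiers on an activity scale using v = kcat × S/(Km + S), relative to wild type, at low and high guesses for the internal acid concentration S. I'll compare kcat/Km too.

Taking the three fastest would stake everything on the enzyme being too slow. Wells, like flasks, usually sustain less flux than a controlled reactor. Once flux rises, hexanal could outrun its removal, harm the cells and cycle back to acid, wasting ATP and NADPH. A much slower enzyme that looks unremarkable on the plate could then finish first.

There is only limited evidence for that outcome, so it gets one position. I'll track hexanol, acid, biomass and, if possible, hexanal. If the slow strain grows and converts better, I'll test the explanation by turning down wild-type expression. Any winner needs repeating, including under feeding.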